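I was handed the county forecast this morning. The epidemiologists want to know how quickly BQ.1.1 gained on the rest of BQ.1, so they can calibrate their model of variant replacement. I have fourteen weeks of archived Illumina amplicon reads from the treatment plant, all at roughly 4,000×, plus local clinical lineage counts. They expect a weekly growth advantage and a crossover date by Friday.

The advantage is the slope of ln(child/parent) against time, so everything rests on that ratio. If I fit one barcode per lineage, parent genomes sharing mutations with the child could be credited to it, or the reverse. That error changes as the circulating genomes change, which could distort both slope and date. Good depth and tight bootstraps would give me no warning.

I'll therefore run WEPP with the reads, primers, reference and full mutation-annotated tree for that period. It places reads on the tree, selects supported haplotypes and fits their proportions to the allele frequencies. Only then will I total BQ.1.1 and the remaining BQ.1, resolving aliases so that each descendant counts once.

If indistinguishable haplotypes straddle the two, I must pool them, and that week yields no ratio. Otherwise I'll fit the line and find where it crosses zero.

The method has had only modest testing, so I'll see whether it recovers a known slope from simulated mixtures of real genomes. I'll also overlay the clinical curve, allowing about a week's lag.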